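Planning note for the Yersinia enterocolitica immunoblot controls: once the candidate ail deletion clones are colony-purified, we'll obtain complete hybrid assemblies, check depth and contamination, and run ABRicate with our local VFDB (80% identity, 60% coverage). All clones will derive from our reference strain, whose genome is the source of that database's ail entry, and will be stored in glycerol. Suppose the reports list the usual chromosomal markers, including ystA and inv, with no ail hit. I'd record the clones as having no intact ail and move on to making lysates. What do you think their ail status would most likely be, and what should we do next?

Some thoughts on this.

I first need to know whether an intact ail could escape this search. Sequence divergence can defeat an identity threshold, but the database entry comes from the parent strain. A retained copy should match at essentially 100%, and in a gene of roughly 540 bases it would take over a hundred substitutions to fall below 80%. Neither strain construction nor sequencing error comes close to that.

Could the assembly simply omit it? The gene is far shorter than a typical long read, so even neighbouring insertion sequences should be spanned. Complete hybrid assemblies with adequate depth make a gap at exactly this locus very unlikely. Colony purification makes a substantial parental subpopulation unlikely too, and the ystA and inv hits show that the search ran properly on chromosomal sequence. Since ail is chromosomal, losing the virulence plasmid wouldn't explain its absence.

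The coverage cutoff does allow a remnant shorter than about 320 bases to go unreported. However, the proposed record says no intact ail, which remains true with a deletion scar or residual fragment. A piece that short would also be unlikely to fold into Ail's eight-stranded membrane barrel. Related proteins such as OmpX could matter for antibody specificity, but they don't alter the genotype, and revealing such bands is part of what a deletion control is for.

With those results, I'd be highly confident that the clones lack intact ail. I'd record them that way, bank the glycerol stocks and go ahead with the lysates, running the identically grown parent as the positive control.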